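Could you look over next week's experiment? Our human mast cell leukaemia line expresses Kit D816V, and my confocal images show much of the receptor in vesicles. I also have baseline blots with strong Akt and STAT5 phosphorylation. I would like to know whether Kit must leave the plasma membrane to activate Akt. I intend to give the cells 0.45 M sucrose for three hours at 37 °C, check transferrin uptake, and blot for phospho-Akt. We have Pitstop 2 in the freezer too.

I would change the treatment first. Either sucrose or Pitstop 2 alone appears to push mutant Kit into raft-dependent uptake, which depletes it within your three hours. Akt phosphorylation could drop through receptor loss even with a perfect transferrin control.

1. Use Pitstop 2 to avoid osmotic stress. Prepare four cultures: DMSO, 50 µM Pitstop 2, 1 µg/mL filipin, and both drugs added simultaneously. Make the filipin fresh and shield it from light.
2. After three hours at 37 °C, fix half of each culture for Kit imaging and lyse the remainder.
3. Before interpreting signalling, require that the combination gives plasma membrane staining and keeps the mature 160 kDa band, divided by p85, near the DMSO value. This check matters especially because rescue has only qualitative support in mouse cells, and other groups' findings are mixed.
4. Then divide phospho-Akt and phospho-STAT5 by their totals, using filipin alone to reveal cholesterol effects.

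Retention should lower Akt phosphorylation and spare STAT5, which Kit activates from the endoplasmic reticulum, but that remains a prediction.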